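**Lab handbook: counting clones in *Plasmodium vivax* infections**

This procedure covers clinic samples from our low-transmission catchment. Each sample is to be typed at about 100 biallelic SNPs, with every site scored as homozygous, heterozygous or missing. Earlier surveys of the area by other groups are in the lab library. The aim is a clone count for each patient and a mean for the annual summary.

A quick run can report a single clone as a dozen or more. In simulated low-transmission *P. falciparum*, THE REAL McCOIL's categorical method does this to some samples without heterozygous calls when maxCOI is 20 and the starting value is the default 15. That evidence concerns falciparum, so check for the behaviour in vivax as follows.

1. Choose a locally realistic maxCOI. In those simulations, a cap matching the true maximum improves accuracy, while a cap set too low truncates complex infections.
2. Try the highest clone count in earlier, independent local vivax reports first, because your own true maximum is unknown. The benefit of choosing a cap this way isn't established.
3. Keep the starting value within the cap, since the default may now exceed it.
4. In the final run, compare each estimate with the sample's number of heterozygous calls. Samples with none should be near 1, so this exposes errors even when the cap has clipped them.
5. Report both settings, and mark high estimates without heterozygous calls as likely artifacts.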